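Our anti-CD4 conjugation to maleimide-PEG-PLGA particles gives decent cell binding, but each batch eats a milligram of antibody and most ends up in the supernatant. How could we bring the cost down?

Start by adding less antibody, since you're probably offering far more than the surface can couple. I'd work in this order:

1. Run small batches at 100%, 50%, 25% and 10% of your current ratio, and keep the lowest that preserves cell binding. Around 10 to 25 µg per mg of particles is often enough.
2. Couple promptly after making the particles, because maleimide hydrolyses during long evaporation, washing and storage. Use a small volume, around 10 mg/mL particles, at pH 6.8 to 7.2 with 2 mM EDTA, for two hours at room temperature.
3. Check the antibody's thiols with Ellman's reagent, aiming for two to four per IgG. A 10 to 20-fold excess of Traut's reagent for an hour at pH 8 is a usual start. Desalt and use it immediately.
4. Buy carrier-free antibody in bulk. In vivo grades of common clones, such as GK1.5 for mouse or OKT4 for human, are usually much cheaper per milligram.

Judge each batch by flow cytometry at equal particle dose, including CD4-negative cells. I wouldn't reuse the supernatant for important batches, as its thiols will have deteriorated.

If binding drops as soon as you cut the antibody, and your maleimide-PEG is sparse among dense mPEG of the same length, its ends may be buried. Try 5 kDa maleimide-PEG with 3 kDa mPEG, repeating the titration since the gain on PLGA is uncertain. If coupling stays poor, switch to azide particles and DBCO-labelled antibody, which react more slowly but last much longer in water.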